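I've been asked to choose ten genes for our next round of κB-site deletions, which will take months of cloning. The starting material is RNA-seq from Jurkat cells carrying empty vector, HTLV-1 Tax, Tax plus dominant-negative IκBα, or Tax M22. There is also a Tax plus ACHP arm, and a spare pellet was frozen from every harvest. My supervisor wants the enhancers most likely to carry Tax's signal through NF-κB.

Ordinarily I'd pick genes that lose induction under all three blocks, but that overlap could include genes that merely need plenty of Tax. In T cells, losing NF-κB activity can destabilize Tax protein, whichever block is used. Normal Tax read counts and an NF-κB-independent promoter won't protect me, and we could spend months deleting irrelevant sites.

So the pellets come first. Reports of this depletion vary between labs, and I need to check our samples with a linear-range Tax blot. If levels match, I'll use the overlap.

Otherwise, I need uninhibited cells given decreasing wild-type plasmid, topped up to constant DNA. I'll plot each candidate's induction against measured Tax, since simply dividing by band intensity assumes proportionality. For each blocked sample, I'll calculate (observed fold change − 1)/(fold change expected at that Tax level − 1).

Genes well below one go to the top. Those near one could reflect Tax loss alone, and those expected to sit near baseline remain unclassified. This ranking isn't validated, so before cloning I'll check that brief ACHP treatment lowers the finalists' nascent RNA before Tax declines.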